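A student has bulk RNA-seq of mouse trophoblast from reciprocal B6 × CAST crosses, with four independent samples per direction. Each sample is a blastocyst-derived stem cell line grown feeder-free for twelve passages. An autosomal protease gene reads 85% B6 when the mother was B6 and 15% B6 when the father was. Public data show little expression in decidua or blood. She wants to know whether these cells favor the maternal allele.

Let trophoblast make a share m of the gene's transcripts from its maternal allele. If the mother's own cells supply a fraction f of all its transcripts, the observed maternal share is f + (1 − f)m. In dissected placenta, adhering interface cells can make f large even for genes scarce in bulk decidua.

These lines came from blastocysts and contain no uterine cells, so f = 0 and the reads measure m directly. Calculate the usual reciprocal difference, 0.85 − 0.15 = 0.70. If it is significant across lines, report maternally biased imprinted expression in these cells.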